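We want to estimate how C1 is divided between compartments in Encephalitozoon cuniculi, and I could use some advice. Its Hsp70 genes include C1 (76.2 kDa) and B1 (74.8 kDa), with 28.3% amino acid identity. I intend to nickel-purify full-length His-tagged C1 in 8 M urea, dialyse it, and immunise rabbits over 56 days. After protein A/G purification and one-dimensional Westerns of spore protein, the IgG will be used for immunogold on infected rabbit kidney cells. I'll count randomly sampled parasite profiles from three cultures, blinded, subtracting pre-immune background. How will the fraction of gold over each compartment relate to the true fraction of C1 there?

The background-corrected gold fraction should be a reasonable estimate of the fraction of C1 in each compartment, within counting error and the usual differences in epitope accessibility.

B1 deserves a moment's thought, because a 1.4 kDa difference could hide it within the C1 band, and pre-immune subtraction would not remove cross-reaction. However, antibodies against denatured protein largely recognise short stretches of sequence, and at 28.3% identity few of those will be shared. Some conserved Hsp70 ATPase motifs may match, but they should attract only a small part of a polyclonal response to the whole protein. To shift your distribution much, those motifs would have to dominate the response, or B1 would have to be far more abundant than C1. Nothing you describe suggests either.

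Random, blinded sampling represents compartments in proportion to their volume, so sum the corrected counts for each and divide by the corrected parasite total. Use counts for this, since gold per unit area measures concentration, and report the variation across your three cultures.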